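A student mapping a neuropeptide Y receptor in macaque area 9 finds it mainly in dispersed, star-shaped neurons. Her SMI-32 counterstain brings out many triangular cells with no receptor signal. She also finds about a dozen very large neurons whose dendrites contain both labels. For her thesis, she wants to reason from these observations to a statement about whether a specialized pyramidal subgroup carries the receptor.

The telling detail is that the obvious pyramidal cells are negative. Overlap selects whichever receptor-bearing cells also contain nonphosphorylated neurofilament. SMI-32 staining rises with size and includes some multipolar neurons, probably interneurons. Thus an interneuron-only receptor could yield exactly this dozen, as could a pyramidal subgroup.

The explanations differ in two predictions, which give the method. Pyramidal cells should show a pyramidal soma with one dominant dendrite running toward the pia, and should contain neurogranin. She must trace the cells in stacks and stain for receptor plus neurogranin, withholding even a tentative pyramidal label until both predictions hold.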